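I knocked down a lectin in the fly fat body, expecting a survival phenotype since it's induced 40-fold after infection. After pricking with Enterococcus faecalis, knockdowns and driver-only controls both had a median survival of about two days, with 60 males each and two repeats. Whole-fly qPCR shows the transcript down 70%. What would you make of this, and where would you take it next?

I wouldn't rule out a role yet. A two-day median may be too harsh to reveal extra susceptibility, and 30% of a 40-fold induction still leaves about 12 times the uninfected level. Redundancy is also plausible, since many strongly induced genes are individually dispensable.

- First, lower the dose until about half the controls survive a week, then run three repeats with sterile-prick and UAS-only controls.
- Alongside, plate individual flies at 0, 6 and 18 hours, since load can change without affecting survival. Check knockdown at peak induction if you haven't.
- If both are negative, use a null mutant and add Staphylococcus aureus and a Gram-negative such as Providencia rettgeri, since lectins can be selective.

If the null also looks normal, I'd remove co-induced paralogues or move on.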